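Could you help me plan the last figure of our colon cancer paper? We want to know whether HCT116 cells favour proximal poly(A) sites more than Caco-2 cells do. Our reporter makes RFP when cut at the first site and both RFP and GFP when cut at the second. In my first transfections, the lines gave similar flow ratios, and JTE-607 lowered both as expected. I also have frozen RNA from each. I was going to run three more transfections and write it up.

The usual approach is to repeat the transient transfections, but it could give you a precise underestimate. Reporters delivered that way can mask real differences between lines while responding perfectly well to an inhibitor. The change that matters most is to integrate your reporter with piggyBac.

1. Use a weak proximal site and a strong distal one. Expect the long transcript to be a small minority even then, and keep the spacing short so that GFP stays measurable.
2. Put the cassette under a doxycycline-inducible promoter between piggyBac repeats, and provide rtTA and a selection marker. Make a matching control without the proximal site.
3. Deliver each construct with transposase, establishing three independent polyclonal pools per construct in each line. These twelve pools let you average over insertion positions.
4. Passage under selection for roughly two weeks. Keep an unselected culture transfected without transposase alongside. Once doxycycline no longer makes it fluoresce, free plasmid has cleared.
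5. Induce HCT116 and Caco-2 together and run flow at about 48 hours, after confirming in a 24–72 hour pilot that the ratio has settled.
6. Gate on RFP-positive cells, find the median log2(RFP/GFP), and subtract the same line's control value to correct for translation differences. A larger result means more proximal usage. Each pool counts as one replicate.
7. Use your frozen RNA for 3′-end sequencing or a multigene RT-qPCR panel, and see whether endogenous proximal-to-distal ratios point the same way. Include intronic sites, where the contrast may be clearer than in 3′UTRs.
8. If you like, titrate JTE-607 from 0.1 to 10 µM on the pools. The line with more processing activity should show the steeper decline in log2(RFP/GFP).

Do not skip step 7, because the evidence behind this approach is narrow. There is also no general correction factor that could rescue your existing numbers.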